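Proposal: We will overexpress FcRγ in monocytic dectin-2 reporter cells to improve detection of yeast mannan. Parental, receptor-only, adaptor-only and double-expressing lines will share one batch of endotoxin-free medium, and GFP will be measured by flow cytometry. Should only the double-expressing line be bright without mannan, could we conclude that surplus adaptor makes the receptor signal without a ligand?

Review: Many readers would suspect endotoxin, but all four lines will share the same clean medium.

My concern is the equation of "nothing added" with "nothing present". If a culture contains an equivalent of the test substance, its controls respond too, and the substance looks dispensable. Microbiologists meet this with casamino acids, a nutrient supplement that can deliver iron through an unidentified compound. Bacteria then thrive without the iron carrier being tested.

Your unlisted supply is the culture's own glycans. Dectin-2 binds mammalian high-mannose structures, and extra FcRγ probably turns that weak recognition into visible GFP. The four lines would establish dependence on receptor and adaptor, but calling the signal ligand-independent would probably overstate spontaneous activity.

Please add cultures kept for about 48 hours in 25 mM mannose, 25 mM galactose or plain medium, followed by a 16-hour mock stimulation. Mannose competes for the receptor, galactose does not, and the long exposure lets existing GFP decay. If only mannose lowers the baseline, and it spares an unrelated response such as dectin-1 signalling, report likely self-recognition, leaving open whether the glycans belong to cells or serum.

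The promised improvement also needs testing, because a brighter line with a lower EC50 can transmit less information about dose. Compare channel capacity with and without extra FcRγ, using about 100,000 cells across ten doses.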